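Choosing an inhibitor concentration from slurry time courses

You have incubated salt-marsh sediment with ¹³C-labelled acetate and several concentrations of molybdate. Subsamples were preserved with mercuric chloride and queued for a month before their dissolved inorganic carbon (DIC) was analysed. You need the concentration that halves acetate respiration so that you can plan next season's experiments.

The usual approach fits inhibition directly to these readings, but cells can survive mercury and respire leftover acetate during storage. Inflated late samples then disguise inhibition.

Measure labelled acetate in unpoisoned aliquots frozen at every sampling, including zero. If none exist, repeat the incubation and collect them. Calculate excess ¹³C as [DIC] × (measured − natural ¹³C atom fraction). Reject and report vials where this exceeds labelled acetate loss times labelled carbons per molecule, beyond combined measurement error. Then fit the dose response, remembering that small failures can pass.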